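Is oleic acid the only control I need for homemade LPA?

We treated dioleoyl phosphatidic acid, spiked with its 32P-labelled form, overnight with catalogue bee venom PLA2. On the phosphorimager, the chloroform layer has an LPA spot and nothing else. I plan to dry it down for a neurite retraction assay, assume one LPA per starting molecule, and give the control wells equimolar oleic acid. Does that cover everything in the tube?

First check for monoolein: run the extract alongside monoolein and oleic acid standards on silica in 60:40:1 hexane/diethyl ether/acetic acid, then visualise with primuline. Bee venom PLA2 can contain an apparent phosphatase activity, though how much is poorly documented. It strips the labelled phosphate from LPA, leaving monoolein that your imager misses and your oleic acid wells don't control for. If you find any, purify the LPA band and stain again. Either way, calculate doses from recovered LPA counts divided by your starting lipid's decay-corrected specific activity, because assuming one-for-one conversion could overstate them.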